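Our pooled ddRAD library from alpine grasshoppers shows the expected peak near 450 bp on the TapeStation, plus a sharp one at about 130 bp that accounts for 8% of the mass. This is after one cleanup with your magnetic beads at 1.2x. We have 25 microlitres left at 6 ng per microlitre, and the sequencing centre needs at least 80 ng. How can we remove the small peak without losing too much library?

Do another bead cleanup at 0.8x. The small peak is almost certainly adapter dimer, which 1.2x partly retains, and 8% by mass is nearly a quarter of your molecules. You have about 138 ng of real library, so a typical 70 to 85% recovery should leave 95 to 115 ng.

Bring the sample to 50 microlitres with 10 mM Tris so the ratio is easier to pipette accurately, then add 40 microlitres of well-mixed, room-temperature beads. Bind for five to ten minutes, clear on the magnet, and wash twice with fresh 80% ethanol. Dry only until the shine goes, since cracked pellets elute poorly, then elute in 20 microlitres of Tris for five minutes. Keep the first supernatant until you have checked the yield, because adding more beads will recover lost library.

Check by Qubit and TapeStation, aiming for under about 0.5% dimer or the centre's own limit. If some remains, repeat only if you still have about 115 ng. A gel or Pippin cut separates more cleanly but can lose half the library, so save that for when you can pool more material. If you end up just short, ask the centre whether they can accept less before adding PCR cycles, which also amplify dimer.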